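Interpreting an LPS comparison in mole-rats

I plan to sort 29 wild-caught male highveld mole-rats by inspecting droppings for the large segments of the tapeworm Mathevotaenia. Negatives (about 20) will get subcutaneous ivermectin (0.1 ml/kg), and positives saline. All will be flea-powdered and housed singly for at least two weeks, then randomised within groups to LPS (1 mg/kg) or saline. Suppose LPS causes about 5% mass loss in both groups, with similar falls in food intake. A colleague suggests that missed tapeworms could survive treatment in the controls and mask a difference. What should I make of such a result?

I first ask what ivermectin relies on. It was developed against nematodes and arthropods, whose glutamate-gated chloride channels are highly sensitive to it, and it is ineffective against tapeworms. Any Mathevotaenia missed at sorting would therefore survive. Large segments are easy to spot, but immature worms shed none and mature ones shed intermittently, so a few misses are plausible.

Could they hide a difference? If inspection finds roughly 80% of infections, nine positives imply about two infected animals among twenty controls, shrinking a true difference by about a tenth. Even finding only half would leave more than half the difference visible. Moreover, if known carriers lose 5% and hidden carriers behave similarly, a control average of 5% means the uninfected animals also lose about 5%. Substantial masking would need most controls to be infected, which seems unlikely.

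I also notice that only the negatives receive ivermectin. To mislead me, the drug or its removal of other parasites would have to shift both mass loss and feeding by just enough to cancel a tapeworm effect. After at least two weeks, that is an unlikely coincidence.

I would conclude that LPS caused similar sickness responses in both groups, with no sign that patent tapeworm infection substantially alters them. With only four or five positives receiving LPS, modest effects remain possible. Your colleague is right about survival, but it probably doesn't change the reading. I'd describe controls as segment-negative and ivermectin-treated, rechecking their droppings during housing, and use praziquantel if tapeworm clearance is needed.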